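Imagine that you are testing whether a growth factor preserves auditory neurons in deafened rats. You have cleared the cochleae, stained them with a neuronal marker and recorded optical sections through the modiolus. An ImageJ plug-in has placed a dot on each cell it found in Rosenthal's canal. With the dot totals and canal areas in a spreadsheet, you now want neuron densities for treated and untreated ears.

Each dot begins as a local intensity peak in a filtered image. Neurons make peaks, but so do background texture and noise. Size and spacing tell the program what to search for, while a threshold decides how strong a peak must be. Getting the size right therefore does not make every dot a neuron.

Now, the plug-in ITCN comes in two forms. The one from the official ImageJ website reportedly offers no threshold and uses 0.0, which is probably why it overcounts. If you see no such field, switch to the UC Santa Barbara version and choose 0.1.

How much does this matter? For guinea pigs, expect counts at 0.0 to be more than half again too high, so existing whole-cochlea means can be multiplied by about 0.63. Support for that number is narrow, and your species and stain are different. Count matching areas from all turns blind by hand, divide your total by the program's, and scale by that ratio. Then calculate 10,000 × corrected count / area in µm², and publish the version, threshold and ratio alongside it.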